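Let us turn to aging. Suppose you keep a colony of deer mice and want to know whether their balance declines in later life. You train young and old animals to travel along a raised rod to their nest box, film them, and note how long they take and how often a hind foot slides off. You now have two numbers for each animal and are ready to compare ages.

Those numbers come from an animal getting home however it can. An unsteady one may hug the rod and crawl, sometimes arriving as soon as a walker. So first, without knowing ages, call each trial an upright walk, a crawl or a failure. Divide each animal's walks by all its attempts. Compare that fraction, then times and slips, across several thicknesses, because only the intermediate rods, or only the finest, may expose a difference. The evidence comes from one laboratory mouse line, and other results conflict, so time both styles on the same rod in your species.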